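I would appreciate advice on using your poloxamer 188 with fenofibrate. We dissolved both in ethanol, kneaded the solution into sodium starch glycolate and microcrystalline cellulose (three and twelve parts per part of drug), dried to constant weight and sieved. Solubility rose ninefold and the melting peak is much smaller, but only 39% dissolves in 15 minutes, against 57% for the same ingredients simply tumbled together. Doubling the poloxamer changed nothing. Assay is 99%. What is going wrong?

My best bet is that drying with the cellulose holds the drug in a slowly releasing matrix, which more poloxamer would not fix. Knead the solution into the glycolate alone, dry, sieve, then blend in the cellulose. Drying with cellulose speeds release in some formulations, so check against your tumbled blend and current granules, matching granule sieve fractions.

If release stays slow, the glycolate may be swelling into a gel. Watch the powders wet, then test some gently ground granules below 180 micrometres. Persistent gelatinous lumps implicate the glycolate: cut it to about 4% of the blend, added after drying, or use crospovidone. If grinding restores release, the granules are too dense, so knead less and replace half the cellulose with lactose.

If nothing helps, check by diffraction and microscopy for coarse recrystallised drug. The smaller melting peak doesn't prove amorphisation, because fenofibrate dissolves in molten poloxamer during the scan. Your fallback is the tumbled blend with micronised drug.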